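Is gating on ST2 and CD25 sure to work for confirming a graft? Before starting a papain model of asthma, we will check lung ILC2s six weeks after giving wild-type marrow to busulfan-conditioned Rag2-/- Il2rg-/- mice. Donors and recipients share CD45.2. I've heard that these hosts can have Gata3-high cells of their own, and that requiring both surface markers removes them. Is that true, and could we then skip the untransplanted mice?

**Best answer:** Yes, the host cells exist. In one colony at least, untransplanted, non-irradiated lungs contain a few Lineage- CD127+ Gata3-high cells. And yes, they lack ST2 and CD25, unlike mature ILC2s in marrow recipients. Gata3 alone therefore cannot prove engraftment, and requiring both markers is workable for your tissue and time point.

It is not guaranteed, however. The gate's accuracy has not been established, nor has it been shown that host cells stay negative after conditioning, transfer or inflammation. Labs also get different results, and routine staining finds no such population in at least one BALB/c colony. You need the untransplanted mice to learn which case is yours.

1. Give about three hosts busulfan without marrow, and harvest them with your test recipients.
2. Run their lungs and a wild-type lung with a viability dye and antibodies to CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Prepare fluorescence-minus-one tubes, and record as many events from controls as from recipients.
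3. If Gata3-high cells show up in wild type but not in ungrafted hosts, you can disregard background, while keeping the control in future runs.
4. If the hosts do have them, note their number and surface staining. Provided they lack both markers, count Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells, drawing the boundaries against those hosts.
5. Leave cells lacking either marker unassigned. Real ILC2s can fall outside this gate, and those induced by IL-25 are reported to have little or no ST2.
6. Turn to a donor label or genotyping of sorted cells if the hosts express the markers, recipients sit near background, or your claim rests on the unassigned cells.
7. Redo the background check after papain, since a resting lung cannot supply the baseline for an inflamed one.

For your study, use the two-marker gate if step 4 supports it, and budget for two ungrafted groups, one before papain and one after.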